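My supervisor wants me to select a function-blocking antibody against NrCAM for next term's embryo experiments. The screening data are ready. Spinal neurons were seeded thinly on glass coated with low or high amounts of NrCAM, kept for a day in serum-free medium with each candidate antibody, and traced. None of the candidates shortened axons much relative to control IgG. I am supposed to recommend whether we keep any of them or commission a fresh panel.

I can't reject these antibodies yet. Even perfect blockade might leave axons growing on the glass, apparently on proteins the cells secrete. That isn't seen in every lab, so I'll check coverslips lacking NrCAM.

For the rescreen, growth must depend on NrCAM. I'll passivate gold-nanodot glass with polyethylene glycol (PEG), then anchor the ectodomain's membrane-proximal His tag to the dots through nickel-loaded thiol-nitrilotriacetic acid. Provided PEG alone stays cell-free, I'll vary dot spacing to find densities that sustain axons and compare the antibodies with control IgG there.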